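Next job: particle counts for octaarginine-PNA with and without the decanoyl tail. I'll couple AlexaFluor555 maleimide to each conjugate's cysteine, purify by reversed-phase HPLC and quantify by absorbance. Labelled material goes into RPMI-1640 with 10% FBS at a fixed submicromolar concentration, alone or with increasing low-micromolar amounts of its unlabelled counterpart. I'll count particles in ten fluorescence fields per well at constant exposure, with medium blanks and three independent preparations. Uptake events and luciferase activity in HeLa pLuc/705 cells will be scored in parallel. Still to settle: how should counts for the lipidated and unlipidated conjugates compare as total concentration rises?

Let's follow the conjugate from the labelling tube. HPLC removes free dye, and absorbance lets us match the labelled inputs. Some material will then stick to plastic, probably more with the lipid tail, but serum and micromolar unlabelled conjugate should limit that loss.

In the medium, both conjugates can associate through their PNA portions and through octaarginine binding to phosphate and anionic serum components. The decanoyl tail adds a hydrophobic reason to assemble. Could albumin divert it instead? We have roughly 30 to 40 micromolar albumin, so it is in excess. However, a ten-carbon amide is short and lacks the carboxylate that helps fatty acids bind tightly. Albumin could narrow the difference, but reversing it would require holding the lipidated conjugate in solution despite its remaining sticky portions. That seems less likely than their assembling together.

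Next, our fixed amount of label is shared among more material, so a particle of a given size gets dimmer as we add unlabelled conjugate. Would it vanish from the count? As a rough estimate, a 100 nm particle containing several thousand conjugates still carries around a hundred dyes when only a few percent are labelled. It should remain visible. Small oligomers will be left out, and we can watch for more serious losses by checking whether spot intensities crowd the detection threshold.

Finally, particles can merge or settle before we image them. We should keep the timing and focal height fixed and record brightness alongside number, because growth into larger particles could flatten counts at the highest concentrations.

We should expect counts to rise with total concentration for both conjugates, with the decanoyl version forming particles earlier and giving more at matched concentrations. The unlipidated version should also form particles, and the size of the gap has to be measured. Uptake and luciferase activity will probably rise too, although that alone would not show that the particles cause delivery.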